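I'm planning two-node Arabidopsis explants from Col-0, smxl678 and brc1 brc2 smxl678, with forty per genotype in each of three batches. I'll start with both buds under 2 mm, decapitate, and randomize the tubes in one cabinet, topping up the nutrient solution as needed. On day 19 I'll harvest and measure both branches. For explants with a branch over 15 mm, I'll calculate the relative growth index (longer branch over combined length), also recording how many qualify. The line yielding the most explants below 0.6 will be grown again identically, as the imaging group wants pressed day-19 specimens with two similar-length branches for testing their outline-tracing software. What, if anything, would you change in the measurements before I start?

The index responds only to the two branch lengths on harvest day. A value below 0.6 means that the shorter branch is more than two thirds the length of the longer. Although it is usually read as a measure of bud competition, the same value could come from two buds growing together, a late bud catching up after the first stops, or two buds barely growing at all.

Catching up is plausible by day 19, when branches may be nearing their final length. That would matter if the aim were to compare early competition between genotypes, and would then justify repeated measurements. Here, though, the imaging group wants similar branches on day 19 from an identically grown batch. Either route to similar lengths gives them a suitable specimen, so a time course would not improve the choice.

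Two dormant buds would be a real false positive, but the 15 mm threshold excludes them. Any qualifying explant below 0.6 must also have a shorter branch longer than 10 mm. A line with few active explants could look deceptively good as a percentage of qualifiers, but the decision uses counts from equal starting numbers, and the number qualifying is already being recorded.

Cabinet position and drying tubes could both alter growth, but randomization and topping up address them. Starting with small buds limits any head start, and three batches will show whether the ranking repeats. The two mutant lines may finish close together, in which case picking the slightly poorer one would cost few specimens. Pressing may distort outlines somewhat, but is unlikely to turn a balanced pair into an unbalanced one.

I would change nothing in the measurements, and would regrow the line with the most qualifying explants below 0.6 out of its 120. I am confident in this plan, because it measures the requested property at the requested age under the conditions that will be repeated.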